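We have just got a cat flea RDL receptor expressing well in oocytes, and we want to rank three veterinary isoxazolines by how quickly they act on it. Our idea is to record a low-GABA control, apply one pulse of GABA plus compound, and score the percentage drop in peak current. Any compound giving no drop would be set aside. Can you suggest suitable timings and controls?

A one-pulse ranking could discard an effective antagonist, because its first effect may be to enlarge the current. On fly RDL, lotilaner with low GABA lifts the first peak by about a third, and only subsequent peaks are inhibited. That evidence is slim and does not cover flea receptors, so test each compound as follows.

1. Choose GABA at about EC10 or less from the flea receptor's own curve.
2. Stabilize an unexposed oocyte with five 30-second pulses, one per minute.
3. Deliver compound and GABA together for two to five further pulses.
4. Divide each peak and end-of-pulse current by its counterpart in the last control, and multiply by 100. Retain values above 100, and never pool successive pulses.
5. Run a blocker known to work on your receptor, expecting first-pulse inhibition, and a chirally pure inactive enantiomer, expecting a change within about 10%.
6. Assess potency in separate oocytes, using roughly 75 seconds of preincubation per concentration and GABA near EC50.

Compare the compounds by their initial direction and by the pulse at which inhibition appears.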